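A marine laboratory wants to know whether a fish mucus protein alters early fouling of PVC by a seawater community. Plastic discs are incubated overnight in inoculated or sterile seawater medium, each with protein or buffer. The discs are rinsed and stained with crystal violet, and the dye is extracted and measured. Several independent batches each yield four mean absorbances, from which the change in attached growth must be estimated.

Consider what holds dye on each disc. Sterile buffer discs give a baseline, Sb. Protein adds interference I, so sterile protein discs read Sp = Sb + I. Biofilm adds B, so buffer cultures read Cb = Sb + B.

Treated cultures also contain the true effect E and some fraction f of the interference, since cells might digest protein or occupy its surface:

Cp = Sb + B + E + fI.

Blanking both cultures with Sb gives D = Cp − Cb = E + fI. Blanking each with its sterile counterpart gives D − I = E − (1 − f)I. That familiar correction therefore requires f = 1, and anything less makes an inactive protein look inhibitory. Sp clearly above Cp rules out additivity, while the reverse proves nothing.

For f between zero and one, D − I ≤ E ≤ D, ignoring sampling error. Thus a clearly negative D survives the interference, whereas a positive D below I may be artefactual.

Because f is unknown on PVC, plot all four readings, confirm that Cb clearly exceeds Sb, test D across batches and report I separately. Image the discs when doubt remains.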